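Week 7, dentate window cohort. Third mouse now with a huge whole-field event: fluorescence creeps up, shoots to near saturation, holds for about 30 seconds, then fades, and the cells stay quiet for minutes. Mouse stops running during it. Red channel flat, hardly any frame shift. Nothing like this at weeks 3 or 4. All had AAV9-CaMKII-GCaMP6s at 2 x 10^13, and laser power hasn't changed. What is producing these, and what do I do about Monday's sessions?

These are most likely seizures driven by your GCaMP6s. Strong expression of slow indicators can make granule cells hyperexcitable, possibly by buffering calcium, and at titers like yours seizures tend to peak at weeks 6 to 8. Accompanying spreading depolarization could explain the near-saturating plateau and minutes of silence. The flat red channel and stable frames argue against an artifact. Inflammation or window pressure could contribute, and laser heating is less likely at unchanged power.

I'd cancel Monday for the three affected mice and hold the others until you've screened them, since they had the same dose. Tell the vet today, and record home-cage video, although hippocampal seizures often occur without convulsions.

Plot raw whole-field fluorescence for every session, looking for smaller events, and replay the big ones for a wavefront crossing over several seconds. Compare weeks 3 and 7 for brighter baselines and filled nuclei. Imaging can miss seizures, so screen with 24 to 48 hours of video EEG or LFP weekly, with DC coupling if you want the depolarization. Mice that screen clean can have short sessions, stopping at any event.

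Seizures may subside, but that won't make the circuit normal, so plan to perfuse affected mice and check GCaMP, GFAP and Iba1. Report and analyze them separately, including sessions without events, since rising excitability can mimic learning. Weeks 3 and 4 may be usable if they pass screening, although implants may bring onset forward.

Next time, use GCaMP6f, which misses more small events but appears much safer. Pilot dilutions from 4 x 10^12 down to 4 x 10^11 through your full timeline, with the window and EEG, and take the lowest usable dose. A transgenic line is an option if you need months, but some show epileptiform activity too.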